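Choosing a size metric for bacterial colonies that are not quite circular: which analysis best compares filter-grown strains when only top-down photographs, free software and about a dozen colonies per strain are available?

Use projected area, reported as equivalent diameter, 2√(area/π), which uses the whole outline without assuming a circle.

Photograph colonies at the same age with fixed lighting and a ruler at filter height. In Fiji, set the scale, apply one thresholding method throughout and run Analyze Particles, excluding touching colonies. Also record solidity if lobes matter, or maximum Feret diameter if furthest spread matters. Area won't distinguish thin spreading from greater biomass. Motile E. coli can spread unevenly on filters even over hard agar, so if that is your organism and lopsidedness obscures differences, try a nonmotile ΔfliC background next time, provided flagella don't matter to your question.

Ideally, split your dozen colonies across three or four independent cultures on separate days, with all strains represented each day. Plot every colony, but compare culture means using a paired t test, or ANOVA blocked by day for several strains, and report differences with confidence intervals. If each strain comes from one plate, treat the comparison as preliminary.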